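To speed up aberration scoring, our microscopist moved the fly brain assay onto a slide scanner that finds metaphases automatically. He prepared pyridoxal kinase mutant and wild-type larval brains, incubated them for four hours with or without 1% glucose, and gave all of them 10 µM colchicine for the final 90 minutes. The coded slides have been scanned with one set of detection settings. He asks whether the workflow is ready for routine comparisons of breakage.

Change the medium first, so that all four groups spend the entire incubation in 1.7 mM tyrosine. Uniform timing and scanner settings cannot ensure uniform arrest. About 40% of mitotic cells in glucose-treated mutants retain spindles despite colchicine, and some enter anaphase, so the scanner may have fewer good spreads to find. Tyrosine cuts that fraction by about half. Pyridoxal phosphate does too, but it also suppresses the breaks he wants to count.

Dissolve 0.31 mg/mL tyrosine in warm 0.7% NaCl, cool it, and add fetal bovine serum to 10%. Keep the present colchicine schedule at 25°C, and report 100 × aberrations / metaphases per brain.

Because the software may discard anaphases, he should look for them in unfiltered fields. He should also stain parallel brains for tubulin, expecting some surviving spindles.

Tyrosine has no detectable effect on breakage, so the current scans remain usable. Support for that is thin, however, and he should confirm it by running glucose-treated mutants with and without the supplement.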